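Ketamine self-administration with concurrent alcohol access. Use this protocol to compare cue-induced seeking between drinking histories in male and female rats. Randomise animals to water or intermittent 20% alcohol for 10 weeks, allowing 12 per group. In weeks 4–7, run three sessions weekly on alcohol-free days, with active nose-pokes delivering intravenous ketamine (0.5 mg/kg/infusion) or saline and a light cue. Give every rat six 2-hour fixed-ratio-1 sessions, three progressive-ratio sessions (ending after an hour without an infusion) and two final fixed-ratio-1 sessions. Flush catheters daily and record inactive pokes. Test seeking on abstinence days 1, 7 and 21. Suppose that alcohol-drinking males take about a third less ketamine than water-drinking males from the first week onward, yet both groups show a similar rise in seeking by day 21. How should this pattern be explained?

The straightforward interpretation is that alcohol drinking reduces ketamine intake in males without preventing the incubation of cue-induced seeking, meaning its growth over abstinence. Intake reflects how an animal regulates drug that is available, whereas seeking reflects the pull of a learned cue when it is absent. The two need not change together.

The progressive-ratio sessions could in principle unsettle responding shortly before abstinence, because they make infusions increasingly hard to earn. To explain this pattern, however, they would need to create the intake difference or affect the two groups differently enough to hide a difference in seeking. The intake gap is present from the first week, before any progressive-ratio session, and persists afterwards. Every rat receives the same three sessions, followed by two fixed-ratio-1 sessions that restore the original contingency. Incubation is also measured against each group's own day 1 responding. The schedule is therefore not a credible explanation.

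Ketamine is offered on alcohol-free days, so the lower intake more likely reflects an effect of repeated drinking than acute intoxication. Both drugs inhibit NMDA receptors, which makes altered ketamine sensitivity plausible. At a single dose, fewer infusions could mean either that ketamine is less reinforcing or that each infusion has a greater effect. Use the breakpoints to help distinguish these: lower values favour reduced motivation, while preserved values suggest that the rats regulate to a lower intake but remain willing to work for it. Use inactive pokes and the saline groups to assess general activity and responding for the light, and analyse seeking by drinking history and abstinence day within each sex.

Report the pattern as a dissociation between consumption and incubation. Alcohol-drinking males take less ketamine, but still enough to establish a drug-associated cue whose influence grows comparably over three weeks of abstinence.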